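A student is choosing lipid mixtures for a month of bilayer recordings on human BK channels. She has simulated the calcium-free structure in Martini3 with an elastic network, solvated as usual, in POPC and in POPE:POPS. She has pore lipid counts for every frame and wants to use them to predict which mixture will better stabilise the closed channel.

Pore hydration can govern both lipid entry and its dependence on composition.

**Why might her prediction fail?** Calcium-free BK usually dewets atomistically but can stay wet in Martini3, so her counts may describe an intermediate.

**What should she add?** She should rerun both mixtures, otherwise unchanged, with cavity water removed and kept out by a sphere that repels only water.

**Which comparison bears on closure?** The dry one tentatively does, and there the mixtures may be indistinguishable. Evidence is limited, so she should count cavity water and report both comparisons.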